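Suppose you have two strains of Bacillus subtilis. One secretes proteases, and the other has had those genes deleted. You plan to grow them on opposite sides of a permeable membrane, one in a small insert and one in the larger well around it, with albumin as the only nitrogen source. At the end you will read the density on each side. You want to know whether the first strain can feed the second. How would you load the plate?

Put the producers in the large well, with both strains at equal density. The sides look interchangeable, but volume sets the ratio. Non-producers lower yield at a fixed endpoint, and at around four fifths of the cells they can stall both strains, hiding a real capacity for rescue. Whether that is lasting loss or delay is unsettled. Results also differ between labs, and in other microbes some mixtures catch up with or beat pure producers. So vary ratio and albumin concentration yourselves, follow each mixture to its plateau, and judge rescue with producers in the majority.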